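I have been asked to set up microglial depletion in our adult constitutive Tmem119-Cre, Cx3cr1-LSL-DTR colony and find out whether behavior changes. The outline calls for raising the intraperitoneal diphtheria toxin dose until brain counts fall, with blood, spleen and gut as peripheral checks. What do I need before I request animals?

I need lungs too, or I'll miss losses I should assume. Interstitial macrophages there die at 50 ng, which spares microglia. Reaching microglia with 500 ng also costs those macrophages and some lung monocytes.

I'll count lung cells at 24 hours and try a 50 ng comparison, confirming intact microglia on day 3 and at the endpoint. It isn't a proven control. A change at that dose wouldn't require microglial loss, while one appearing only at 500 ng could still be peripheral. I'll request both dose groups, each with toxin-treated, receptor-negative littermates.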